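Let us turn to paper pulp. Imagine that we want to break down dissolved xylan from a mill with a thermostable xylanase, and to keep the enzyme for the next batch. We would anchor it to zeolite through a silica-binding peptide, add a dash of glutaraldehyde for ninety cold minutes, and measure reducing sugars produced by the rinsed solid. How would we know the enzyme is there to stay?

Rinsing can't tell us, because the peptide alone survives buffer. Betaine releases it, and strips about half of a similarly tagged β-glucosidase after brief, cold crosslinking at 0.5%. So replace that dash with 10% glutaraldehyde, at which both that enzyme and tagged xylanase show no detectable elution.

Then give a sample three five-minute soaks in 100 µL of 1 M betaine, pH 6, at room temperature. Do likewise with uncrosslinked particles, and assay liquids and solids. When only the uncrosslinked particles surrender their xylanase, put your batch to work.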